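Dear student,

An immunologist would naturally assume that a small dose of clodronate liposomes, injected into a mouse's abdomen, kills only the macrophages there. Yet the liposomes reach the blood and remove most liver macrophages too, so the abdominal cells can get credit for the liver's work.

A microbiologist might equally expect aminooxyacetate, which inhibits a sulfide-making enzyme, to lower a culture's hydrogen sulfide output. Output can climb instead, probably because enzymes that use up sulfide are inhibited. The mechanisms differ, but both treatments reach beyond their stated targets.

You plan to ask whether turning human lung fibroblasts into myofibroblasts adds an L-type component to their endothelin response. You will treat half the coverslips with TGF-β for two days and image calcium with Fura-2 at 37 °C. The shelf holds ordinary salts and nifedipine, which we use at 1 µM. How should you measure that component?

Taking whatever nifedipine removes as your answer would lump its other actions in with channel block. Your equivalent of the liver is the rest of the cell's calcium machinery. If the drug lifts resting calcium or empties stores more in treated cells, you could announce that they have acquired channels they lack.

There is a specific, if slender, basis for concern: 1 µM nifedipine can itself raise calcium in lung fibroblasts. In both groups, therefore, first substitute 50 mM KCl for equimolar NaCl and look for entry, confirming responsiveness with endothelin afterwards. Where potassium works, take fresh coverslips and record two drug-free minutes, then all five to ten minutes of nifedipine or vehicle. Continue to endothelin if calcium holds level. Otherwise, choose an unrelated blocker and test it alone too.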